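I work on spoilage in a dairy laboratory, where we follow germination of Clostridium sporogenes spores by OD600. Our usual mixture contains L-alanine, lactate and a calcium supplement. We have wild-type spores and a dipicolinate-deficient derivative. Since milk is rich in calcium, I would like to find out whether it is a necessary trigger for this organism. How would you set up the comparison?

Leave the supplement out of your negative wells, but keep the buffer otherwise untreated. Compare these with millimolar CaCl2, using the dipicolinate-deficient spores so that released calcium does not confuse matters. If they germinate unsupplemented, calcium is not a necessary trigger.

My reason comes from C. difficile, which appears to need low-micromolar calcium, probably as a cofactor, well below its signaling range. Thorough depletion there stops germination even when the signal is unnecessary. I don't know whether your species shares this trait, so check it on a second plate.

Start with 0–50 µM EGTA, including several doses between 2 and 10 µM, and choose the lowest that blocks most germination. Then compare no addition, that dose, equimolar CaCl2, and both together. Full or partial recovery points to a trace requirement, unless the calcium stimulates by itself, in which case that dose cannot separate the roles. EGTA also binds other metals, so keep the interpretation tentative.

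Include germinant-free wells for settling, and inspect weak responses by phase contrast before calling them negative.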